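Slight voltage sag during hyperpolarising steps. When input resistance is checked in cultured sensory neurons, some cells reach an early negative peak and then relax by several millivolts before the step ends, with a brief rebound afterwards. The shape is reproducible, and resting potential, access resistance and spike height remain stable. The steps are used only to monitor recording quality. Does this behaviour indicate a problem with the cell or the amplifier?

Neither. This is the normal signature of Ih, the current carried by HCN channels. Hyperpolarisation slowly opens them, and the inward current pulls the voltage back towards rest. They close slowly after the step, producing the rebound, to which T-type calcium channels can also contribute. Sensory neurons differ in how much Ih they have, with larger cells generally showing more, so seeing it in only some is expected. With stable resting potential, access and spike height, you can carry on recording.

For monitoring, just measure input resistance the same way each time. The early peak gives a higher value, closer to the resistance before extra channels open, while the end of the step gives a lower, steady-state value. I'd use a fixed 500 ms step that hyperpolarises by about 5 to 10 mV, start from the same potential, and average the last 50 to 100 ms over a few sweeps. Small steps reduce the sag and are less likely to trigger a rebound spike.

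There's no need to confirm it with a blocker for this purpose. If you later apply something that raises cAMP, bear in mind that it can enhance Ih and lower the measured resistance without any loss of recording quality.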